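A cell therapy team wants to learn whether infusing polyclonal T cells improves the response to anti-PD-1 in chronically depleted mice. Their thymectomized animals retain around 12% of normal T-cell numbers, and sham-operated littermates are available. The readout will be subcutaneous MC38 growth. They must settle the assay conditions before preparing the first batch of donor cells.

**Which step matters most?** Find conditions where shams benefit and uninfused, depleted mice do not. Compare anti-PD-1 with isotype in both at several volumes, including 100–200 mm³, because responsiveness varies between laboratories.

**Why not simply treat at first palpation?** Residual T cells may already suffice, leaving the infusion nothing to rescue.

**What if neither host responds at larger volumes?** Give every group local irradiation (12 Gy) and cisplatin (4 mg/kg), starting antibody two days afterward. This can separate the hosts, but evidence is sparse, so verify the gap before testing infusions.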